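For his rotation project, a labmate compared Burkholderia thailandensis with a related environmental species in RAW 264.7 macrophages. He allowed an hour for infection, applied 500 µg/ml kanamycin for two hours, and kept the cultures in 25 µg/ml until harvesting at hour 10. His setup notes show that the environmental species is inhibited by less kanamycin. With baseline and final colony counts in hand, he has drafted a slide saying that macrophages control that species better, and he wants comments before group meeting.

The species that seems to survive worse is also the more kanamycin-sensitive one, and the drug was present for all seven hours between counts. Macrophages bring medium inside by pinocytosis, so intracellular bacteria are not fully shielded. Even a concentration that does little in medium alone can lower their numbers. Giving both species the same dose does not cancel this effect, which could explain the whole gap.

He should hold the slide and repeat the experiment without the maintenance dose.

1. Follow the killing of each species in the culture medium, and select the lowest concentration that eliminates both in one to two hours.
2. Infect for an hour at roughly one bacterium per cell, wash three times, and apply that concentration for two hours.
3. Remove the drug with three 1 ml washes of warm medium per well of a 24-well plate. Lyse and plate the baseline set.
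4. Add 500 µl of warm complete medium to the remaining wells. It must contain no kanamycin, penicillin or streptomycin. This is the change that matters most.
5. Culture supernatant samples immediately, at intervals and just before harvest.
6. At hour 10, examine the monolayers, then wash, lyse and count colony-forming units (CFU).
7. Express uptake as 100 × baseline CFU / inoculum CFU, and survival as final CFU / baseline CFU.

The survival ratio is interpretable only while supernatant CFU per well stay well below lysate CFU. Heavy regrowth calls for more effective killing and washing, regular medium replacement or a shorter run. If some antibiotic proves unavoidable, he should use the minimum effective amount and keep drug-free wells beside it.

There is no established factor for correcting his existing counts. If the gap persists without kanamycin and with little regrowth, his claim has support. If it vanishes, he should withdraw the claim.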